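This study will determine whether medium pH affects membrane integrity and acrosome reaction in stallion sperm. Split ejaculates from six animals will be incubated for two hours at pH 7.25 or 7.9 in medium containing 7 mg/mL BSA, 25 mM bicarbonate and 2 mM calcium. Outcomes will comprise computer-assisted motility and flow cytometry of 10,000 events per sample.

Albumin, bicarbonate and calcium together favor agglutination of motile sperm. Excluding these aggregates from live-stained samples can lower apparent integrity by 20–30 points and raise total acrosome reaction. Any pH effect on movement could thus masquerade as an effect on survival.

Samples will therefore receive fixable viability dye for 30 minutes, followed by 2% paraformaldehyde, before any disaggregation. Fixative will be washed out within six hours. Cells will then undergo 10 minutes in 1% Triton X-100, another wash, and 10 minutes of FITC-PSA labeling in Accumax before acquisition.

Quality control will precede treatment comparisons, because evidence for this preparation is limited. We will calculate D = percent membrane-intact − percent motile. Values well below −4 will trigger microscopy for residual aggregates. We will also check whether the gated fraction rises as motility declines. A high fraction alone will not establish dispersal, since an entire aggregate registers once.

Membrane-intact (viability-dim), total reacted (PSA-dim) and live reacted (double-dim) percentages will be compared within stallion and presented with motility.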